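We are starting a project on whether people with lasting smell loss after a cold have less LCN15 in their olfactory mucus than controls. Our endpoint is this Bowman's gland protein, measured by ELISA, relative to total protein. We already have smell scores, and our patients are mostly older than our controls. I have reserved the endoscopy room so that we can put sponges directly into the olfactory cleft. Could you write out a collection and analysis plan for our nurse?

Make a small head-down lavage your main collection. It is far more dilute than sponge fluid, but roughly ten times richer in LCN15 per unit protein, which is your endpoint. Saline can probably pool over recessed patches of olfactory mucosa, whereas a sponge gathers mostly respiratory secretions. Exact placement and generous protein recovery do not prove olfactory origin.

1. Warm the saline to 37°C, and ask the participant to kneel face down with their forehead resting on the floor.
2. Deliver 1 mL into one nostril and keep them there for one minute. Do not substitute a seated rinse or a larger volume.
3. Have them stand while you catch the outflow in a tube.
4. Freeze the tube at once in liquid nitrogen and transfer it to −80°C.
5. Obtain respiratory mucus as a reference by leaving a sponge in the nostril for ten minutes.
6. Measure total protein and LCN15 in both samples. Start the ELISA at about 2.5 µg/mL protein and adjust with a dilution series. For confirmatory westerns, start at about 2 µg per lane.
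7. Divide LCN15 in µg/mL by protein in mg/mL to obtain ng/µg. This removes the effect of saline dilution.
8. Divide the lavage ratio by the respiratory ratio. Healthy controls should show enrichment of several tens. When it is low, review posture before concluding that the glands are secreting less.

Recruit controls of similar age to your patients. Normalized LCN15 can be lower by a third or more in older adults who smell normally, which could mimic a disease effect.

Keep cleft sponges for anyone who cannot hold the position, or for assays needing undiluted mucus, and analyze those samples separately.

The evidence is sparse and the explanation untested, and the advantage may differ in patients. Begin by trying both collections in opposite nostrils, with sides randomized, and judge them by enrichment.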